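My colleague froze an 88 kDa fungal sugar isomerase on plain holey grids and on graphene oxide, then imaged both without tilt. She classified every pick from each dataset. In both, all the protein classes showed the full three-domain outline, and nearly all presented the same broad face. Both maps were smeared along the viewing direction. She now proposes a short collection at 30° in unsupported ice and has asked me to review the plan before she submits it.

Her plan is sound. There would be a reason to postpone it if the enzyme looked truncated in unsupported ice but whole on graphene oxide. In that circumstance, abundant partial molecules can obscure an intact minority with useful orientations, and it pays to remove the partial classes and reclassify the rest in 2D.

Here, all three domains are present in both preparations, and she has examined every pick. There is no dominant partial population to remove. The two datasets also share their preferred view, so merging them would leave the same gap. This is ordinary preferred orientation, and tilting addresses it directly.

She should collect the short 30° set in thin ice as proposed. Tilting loses some signal and its success varies for proteins this small, so coverage may improve while resolution stays modest. She should look for new class averages with clear secondary structure, then compare angular coverage and directional resolution with her untilted result. If the map improves, she can proceed to a full session.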